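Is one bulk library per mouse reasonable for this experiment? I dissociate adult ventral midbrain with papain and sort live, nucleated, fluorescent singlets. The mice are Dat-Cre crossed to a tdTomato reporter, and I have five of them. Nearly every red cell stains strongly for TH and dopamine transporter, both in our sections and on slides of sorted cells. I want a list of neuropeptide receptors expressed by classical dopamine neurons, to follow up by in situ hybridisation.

Yes, go ahead and pool within each mouse.

Pooling becomes misleading when a reporter includes unwanted neurons that come through isolation better than the target does. Pitx3-eGFP is the case to remember. It also labels Dat-low neurons, about half of them non-dopaminergic, and this small minority in tissue can become the majority after an adult sort. Anyone using that line needs another identity marker and a comparison against sections.

Your label is driven by Dat, which largely spares those cells, and your staining shows the same identity before and after sorting. Another reporter or a single-cell experiment would add little to a candidate list.

Keep your gates, collect similar cell numbers into lysis buffer, and prepare the five low-input libraries together. Check library quality, normalise the counts and shortlist receptors detected consistently across animals. Describe the population as Dat-Cre-labelled neurons, noting that Th-positive subtypes with little transporter are largely left out. Your planned hybridisations will then show whether each receptor is widespread or confined to a subset.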